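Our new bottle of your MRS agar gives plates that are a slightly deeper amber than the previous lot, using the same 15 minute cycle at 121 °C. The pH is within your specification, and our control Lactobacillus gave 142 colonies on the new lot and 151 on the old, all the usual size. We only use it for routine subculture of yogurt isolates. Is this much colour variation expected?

Yes, a slightly deeper amber is normal variation between lots of MRS agar, and you can carry on using the new bottle. The peptone, meat extract and yeast extract are natural ingredients whose colour varies from batch to batch. Glucose also browns with them during autoclaving, so two lots can differ in shade after an identical cycle.

Your checks show that the medium is performing properly. The pH is in specification, the colonies are their usual size, and 142 against 151 is 94% recovery, well within ordinary counting variation. No further testing is needed for routine subculture of yogurt isolates.

Keep the same 15 minutes at 121 °C. For the most consistent colour, cool the medium to 45 to 50 °C and pour promptly, since long holding and repeated melting both darken it. Close the bottle tightly after weighing, as the powder readily absorbs moisture. Colour would only be worth investigating if the plates became distinctly dark brown, particularly alongside a drop in pH or poorer growth.

Record the lot number, pH and counts with a note of the shade, so that colleagues know this lot has already been checked and accepted.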